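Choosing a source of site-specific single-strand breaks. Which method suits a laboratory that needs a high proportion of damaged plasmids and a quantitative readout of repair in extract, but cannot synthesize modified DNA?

I'd use a nicking endonuclease and protect the nicks with Tet repressor. In replicating egg extract, this breaks nearly all plasmids while allowing repair.

Alternate six tet operators with five Nb.BsmI sites, on one strand and repeating every 23 bp. Nick, then gel-purify the open circles to remove the enzyme. Prebind repressor for an hour and also add it to the extract, where it inhibits ligation without stopping forks. Omit it for the control.

Cas9 nickase is a commercially available alternative, but use one target and expect less breakage and noisier results. Tandem targets can suppress repair with H840A, possibly because Cas9 stays bound, and I wouldn't assume D10A avoids this. Screen three guides. Preincubate plasmid with a five- to tenfold molar excess of the complex for 30 minutes at 37 °C, then check a deproteinized sample for over 90% conversion to open circles. Choose the Flp H305L system if you want a protein-linked break resembling trapped topoisomerase I.

For the readout, replicate with a radiolabeled nucleotide and measure a restriction fragment spanning the nicks, normalized to a distant fragment and the control reaction. Include shortened products, since repair often deletes repeats. Measure early breakage too, because unbroken daughters contribute signal without any repair. With converging forks, that baseline is 1 − f/2, where f is the fraction of plasmids that break.

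To distinguish leading from lagging strand collapse, include a lacO array so that LacI can block the fork arriving from one side, but expect completed synthesis only when forks converge.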